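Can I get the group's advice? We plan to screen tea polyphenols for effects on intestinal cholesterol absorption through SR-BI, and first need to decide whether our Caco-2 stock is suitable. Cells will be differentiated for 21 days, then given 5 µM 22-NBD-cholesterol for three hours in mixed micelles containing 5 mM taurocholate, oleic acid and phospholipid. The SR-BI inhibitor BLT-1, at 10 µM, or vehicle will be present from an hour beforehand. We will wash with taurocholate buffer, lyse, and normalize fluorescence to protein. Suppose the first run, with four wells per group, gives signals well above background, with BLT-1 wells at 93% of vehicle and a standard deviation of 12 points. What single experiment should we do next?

With four wells per group and a standard deviation of 12, your seven-point drop carries an uncertainty of about twenty points either way. A dominant BLT-1-sensitive route looks unlikely in this assay, but a modest one remains possible. Before blaming the cells, consider what makes the lysate fluoresce.

You are measuring NBD retained by the monolayer, however it arrived. That group makes the sterol more polar and lets it leave micelles and enter membranes more readily than cholesterol does. Over three hours, passive entry could swamp a working SR-BI pathway, though results differ between labs on how far this probe bypasses SR-BI. A strong signal with little inhibition is therefore what you might see with either suitable or unsuitable cells.

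Autofluorescence is an unlikely explanation because you are well above background. Adherent micelles should mostly come off in the taurocholate wash, and protein normalization handles differences in cell number. Micelles could sequester some BLT-1, but 10 µM with pretreatment is a generous dose. Twenty-one days should also suffice for differentiation, and mature monolayers generally tolerate that much taurocholate when phospholipid is present.

That leaves little functional SR-BI in your stock, or a probe that bypasses it. More replicates would sharpen the same ambiguous number. A blot would show whether the protein is present without showing whether it transports anything, and a knockdown read with this probe would inherit the same problem. Changing the tracer separates the two explanations.

I would next repeat the BLT-1 comparison using tritiated cholesterol in place of the NBD sterol, keeping the stock, sterol concentration, micelles and timing the same. Use about eight wells per group so that a drop of a quarter is clear. Definite inhibition would qualify the cells and rule out the fluorescent assay for your screen, while another flat result would argue against this stock under these conditions. I think the probe is the likelier culprit, and am confident that discarding the cells now would be premature.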